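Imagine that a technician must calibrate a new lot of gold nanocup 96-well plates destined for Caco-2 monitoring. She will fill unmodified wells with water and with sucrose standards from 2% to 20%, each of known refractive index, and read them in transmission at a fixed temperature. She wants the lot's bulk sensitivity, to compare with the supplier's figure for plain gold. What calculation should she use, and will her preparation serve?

The sensor responds to a weighted average of the refractive index near the gold. In a simple model, the weight at height z is exp(−z/d)/d, where d is the sensing depth. The signal change is therefore ΔR = S × ∫Δn(z) exp(−z/d)/d dz, where S is the bulk sensitivity and the integral runs from the surface outward.

With cells, Δn depends on where they sit and how much surface they cover, so attachment matters. For Caco-2 cultures, 100 µg/mL polyethyleneimine with 20,000 cells per well gives better attachment and signal than bare gold, probably by placing more cell material within that depth. Results differ between labs, so that benefit needs checking against bare wells when culture work begins.

Her wells, however, hold only sucrose solution, and nothing needs to attach. Here Δn is the same at every height and the weights integrate to one, leaving ΔR = S × Δn. A coating would merely occupy part of the sensing depth.

She should use the bare wells as planned, plot water-subtracted signal against the index difference from water, and report the slope of the linear range as S.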